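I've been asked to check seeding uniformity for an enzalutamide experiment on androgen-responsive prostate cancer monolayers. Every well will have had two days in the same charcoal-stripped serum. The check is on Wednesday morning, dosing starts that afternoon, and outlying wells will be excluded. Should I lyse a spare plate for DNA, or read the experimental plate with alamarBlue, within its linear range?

The dye reports cell number through metabolism, so I have to think about anything that might make metabolism differ between groups. A treatment can do that, and enzalutamide is an example: after 48 hours it can brighten these cultures without adding cells.

For that to happen, though, the cells must have met the drug. On Wednesday morning none will have, and all will share the same medium and history. Nor can a spare plate tell me which experimental wells are outliers.

So alamarBlue is the better choice. I'll incubate every well for the same time, subtract the blanks, flag the outliers and replace the medium before dosing.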